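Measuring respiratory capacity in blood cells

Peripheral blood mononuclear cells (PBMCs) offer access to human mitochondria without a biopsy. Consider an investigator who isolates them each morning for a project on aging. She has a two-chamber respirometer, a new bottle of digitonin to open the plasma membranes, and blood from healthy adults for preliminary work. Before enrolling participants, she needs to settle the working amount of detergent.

The amount should be chosen by comparing ADP-stimulated capacity (P) with uncoupled capacity (E), which are approximately equal in healthy PBMCs. The customary titration with rotenone, succinate and ADP supplies only an upper bound. Its response is biphasic, and the dose at its maximum drives E below P in a complete assay.

1. Prepare separate 2 mL chambers containing at least 5 million cells/mL.
2. Add pyruvate, malate and digitonin at 2, 3, 4, 5 or 6 µg/million cells, and wait about 15 minutes.
3. Add ADP, glutamate and succinate, and read P.
4. Titrate FCCP and read E. Omit oligomycin and avoid FCCP overshoot, since either can lower E.
5. Add rotenone and antimycin A, and subtract the remaining rate from both readings.

Adopt the dose that brings E/P closest to 1 while preserving high rates. Too little detergent restricts ADP access and understates P. Too much reduces E and then P, so two low, matching rates still indicate overdose.

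The optimum is usually 3–6 µg/million cells, but this range rests on limited evidence. Repeat the series for every lot and setting.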